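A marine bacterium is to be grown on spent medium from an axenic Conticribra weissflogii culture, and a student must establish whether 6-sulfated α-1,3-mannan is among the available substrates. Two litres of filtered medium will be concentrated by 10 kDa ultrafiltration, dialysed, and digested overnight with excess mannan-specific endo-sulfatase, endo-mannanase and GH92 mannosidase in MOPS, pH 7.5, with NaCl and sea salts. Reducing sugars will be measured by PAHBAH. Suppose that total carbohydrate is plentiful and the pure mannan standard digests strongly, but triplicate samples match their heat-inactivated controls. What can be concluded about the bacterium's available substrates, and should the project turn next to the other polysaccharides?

PAHBAH registers reducing ends, so the difference between active and heat-inactivated digests measures sugar newly released from the dialysed concentrate. Reading no difference as no available mannan requires that mannan in the medium reaches the tube, that the enzymes work on it there, and that the product is detectable above background.

Strong digestion of the standard shows that the enzymes, buffer and colour reaction work together. It rules out a dead enzyme or a missing cofactor, and sea salts supply the calcium that GH92 needs. Dialysis makes inhibition by small medium components unlikely, and the axenic culture excludes prior consumption by bacteria.

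However, the standard is pure and has bypassed the preparation. Plentiful total carbohydrate shows that some polysaccharide survived, without showing that this one did. Mannan could adsorb to membranes or be lost in aggregates. More seriously, ultrafiltration concentrates every other large exudate, and dialysis removes none of them. Other anionic polymers could bind the enzymes or compete at the sulfatase, and since the digestion is sequential, blocking that first step could suppress the whole signal. Excess enzyme reduces this risk without excluding it. Abundant carbohydrate may also raise the blank enough to hide a modest release. Triplicates would reproduce any of these failures faithfully.

The assumed link is thus that mannan in this material would have given a signal. At present the result means only that no digestion was detected in the retained fraction. It also says nothing about fragments small enough to pass the membrane, which the bacterium might readily use.

Before the project moves on, the student should spike an aliquot of spent medium with standard at the lowest concentration that would matter for growth and carry it through the entire procedure beside an unspiked aliquot. If the spike is recovered well, digestible mannan above 10 kDa can be reported as below that level, and attention can turn to other polysaccharides. If it is not, the negative is uninformative, and recovery or cleanup must be improved before the assay is repeated.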